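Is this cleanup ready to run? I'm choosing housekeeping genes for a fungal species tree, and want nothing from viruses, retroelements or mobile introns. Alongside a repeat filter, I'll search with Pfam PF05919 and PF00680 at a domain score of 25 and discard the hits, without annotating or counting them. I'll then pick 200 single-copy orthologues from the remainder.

You are letting profiles sort proteins for you, and a profile catches whatever resembles its training sequences, regardless of its title. Although these two are named for viral RNA polymerases, their alignments have included reverse transcriptase relatives, so even a strong hit may be an intron protein. Anyone claiming viral origin would need to divide the alignment by phylogeny, build a profile for each family, and retain only hits that prefer the viral one.

That confusion matters only when the two families are meant to have different fates. You may well catch reverse transcriptases, but you want those gone too, and you make no claim about the discards. Telling them apart would leave you with the same housekeeping genes. Run it as written.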